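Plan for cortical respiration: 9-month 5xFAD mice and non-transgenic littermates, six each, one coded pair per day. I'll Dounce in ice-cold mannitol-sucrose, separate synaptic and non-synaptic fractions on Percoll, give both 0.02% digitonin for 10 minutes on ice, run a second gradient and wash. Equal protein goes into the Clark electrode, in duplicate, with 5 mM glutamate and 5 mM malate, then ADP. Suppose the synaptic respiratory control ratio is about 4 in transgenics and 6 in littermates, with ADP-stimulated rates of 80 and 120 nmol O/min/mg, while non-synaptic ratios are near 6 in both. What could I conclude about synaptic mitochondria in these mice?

I'll start with what digitonin does besides opening synaptosomes. It can breach mitochondrial outer membranes and release cytochrome c, lowering ADP-stimulated respiration. However, it prefers cholesterol-rich plasma membranes, and 0.02% on ice is mild. The free mitochondria meet it directly and still give ratios near 6, as do the littermate synaptic ones. Damage would have to be selective for transgenic synaptic mitochondria, which would itself suggest an underlying difference. Adding cytochrome c at the electrode would check that.

The Dounce also disperses plaque amyloid, which might injure mitochondria during preparation. But the free mitochondria get the greatest exposure while the synaptic ones are still enclosed, so I'd expect the opposite pattern. Cold mannitol-sucrose and washed-out Percoll give me no reason to expect a genotype difference.

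Could the gradient carry extra plaque or terminal protein into the transgenic fraction and dilute its activity per milligram? It would need to make up about a third of the protein, and it would lower resting and stimulated rates together, leaving their ratio unchanged. Here the ratio falls, and the implied resting rates are identical: 80/4 and 120/6 both give 20 nmol O/min/mg.

I'd conclude that synaptic mitochondria isolated from these nine-month 5xFAD mice have about a third less ADP-stimulated respiration on glutamate and malate, with no sign of increased proton leak, while non-synaptic respiratory control is preserved. That points to limited substrate oxidation or ATP synthesis and export, without singling out complex I. An uncoupler and a separate succinate run would help locate the defect.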